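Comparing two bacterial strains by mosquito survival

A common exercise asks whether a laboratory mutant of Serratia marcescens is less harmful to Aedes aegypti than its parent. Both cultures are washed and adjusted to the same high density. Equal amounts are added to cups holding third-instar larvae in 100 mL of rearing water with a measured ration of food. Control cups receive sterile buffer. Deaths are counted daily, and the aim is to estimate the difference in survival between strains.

Feeding assays need special care when adult mosquitoes have a dense bacterial suspension in sugar as their only drink. Survival then reflects water restriction as well as infection, to a degree that can vary by strain, and the design needs separate water feeders with matched cups lacking them. The animals in this exercise are larvae living in water. That problem does not apply, and the ordinary comparison with an unexposed control is appropriate.

1. Assign larvae from one hatch at random to the parent, mutant and buffer treatments. Use several cups per treatment, with equal numbers in each, and prepare spare cups for sampling.

2. Hold water volume, food, temperature and lighting constant across treatments. Mix the cup positions on the shelf so that no treatment occupies a warmer spot.

3. Plate dilutions of both inocula to confirm similar viable doses. Equal optical densities do not guarantee equal numbers of living cells.

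4. Confirm uptake using larvae from the spare cups. Rinse them thoroughly, dissect the guts, and plate on selective agar, including control larvae to detect contamination.

5. Score deaths at the same time each day, counting a larva as dead if it fails to respond to a gentle touch. Remove carcasses, and use separate pipettes for each treatment.

6. Record pupation, and decide beforehand how to handle it. If the outcome is death as a larva, pupation is a competing event.

7. Repeat with independent hatches and fresh cultures. Plot mortality over time, and compare strains in a survival model that accounts for cup and hatch.

Report the strain difference with its confidence interval, together with control mortality and the measured doses. If controls remain healthy and the mutant causes less mortality at a comparable dose, conclude that it is attenuated in larvae under these conditions.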